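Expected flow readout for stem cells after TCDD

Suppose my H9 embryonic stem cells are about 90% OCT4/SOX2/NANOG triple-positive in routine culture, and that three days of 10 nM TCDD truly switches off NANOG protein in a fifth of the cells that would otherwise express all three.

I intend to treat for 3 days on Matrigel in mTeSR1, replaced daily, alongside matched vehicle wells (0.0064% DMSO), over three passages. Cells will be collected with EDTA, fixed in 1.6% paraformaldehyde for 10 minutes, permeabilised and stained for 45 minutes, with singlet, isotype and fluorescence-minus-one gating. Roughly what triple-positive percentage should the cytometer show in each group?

Losing NANOG from a fifth of your 90% removes 18 percentage points from the triple-positive gate, so the question is whether anything in the procedure would move the baseline or hide that loss.

DMSO can affect pluripotency, but mostly at tenths of a percent up to 1–2%. Your 0.0064% is roughly 0.9 mM, about 15 times below the common 0.1% vehicle level and 150–300 times below concentrations used to prime differentiation. Daily replacement does not make it accumulate, and mTeSR1 keeps replenishing FGF2 and TGFβ. Even an unlikely baseline drop to 85% would give 68% with TCDD, leaving a 17-point gap, so the solvent is not a serious concern.

Timing could matter if NANOG lingered in responding cells or decayed during harvest. Its half-life is roughly a few hours, which is short against 72 hours of treatment and long against a 5–10 minute EDTA release followed by prompt fixation. Responders have time to become negative, while the others should lose little signal. Provided you use the staining protocol that gave your routine 90%, nuclear antibody access is already accounted for.

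Selective loss of responders could also shrink the difference. However, they would have to be recovered at only half the rate of the other cells to raise the treated reading to about 79%. Nothing here suggests such a bias, particularly if you collect the whole well and disperse it thoroughly.

You should see roughly 90% triple-positive cells with vehicle and 72% with TCDD, give or take a few points, in each three-day experiment across the three passages. The missing 18% or so should appear as NANOG-negative cells that remain OCT4- and SOX2-positive, assuming TCDD leaves those two proteins unchanged.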